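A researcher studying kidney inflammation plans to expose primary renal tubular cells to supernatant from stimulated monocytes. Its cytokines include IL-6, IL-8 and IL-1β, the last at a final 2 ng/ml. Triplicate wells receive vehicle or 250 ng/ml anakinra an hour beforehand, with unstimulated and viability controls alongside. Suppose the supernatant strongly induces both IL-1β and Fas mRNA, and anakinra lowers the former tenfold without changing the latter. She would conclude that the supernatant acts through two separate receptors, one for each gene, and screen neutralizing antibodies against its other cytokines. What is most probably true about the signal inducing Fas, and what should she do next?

Did the anakinra work? Yes, a tenfold fall in IL-1β mRNA shows substantial blockade. Could dying cells explain that fall? The viability controls and preserved Fas response make this unlikely.

But does unchanged Fas mean independence from the IL-1 receptor? That requires the remaining signal to be too weak to induce it. Anakinra is a competitive antagonist, similar to IL-1β in size and roughly comparable in receptor affinity. She has about a 125-fold molar excess. Is that enough? Not necessarily. Simple competition could leave around one percent of receptors bound by agonist, and cells can respond to very few occupied IL-1 receptors. Her 2 ng/ml is far above what many responses need.

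Could one receptor then give both results? Yes, if the genes have different dose requirements. IL-1β transcription might need strong stimulation, while Fas reaches its plateau with very little. Cutting the effective dose to tens of picograms per milliliter would then lower one and spare the other. None of her controls would reveal this.

What about another cytokine? IL-6 and IL-8 are less convincing Fas inducers. TNF is a real candidate, but I have no measurement of it here. IL-1β is already known to be abundant and active on these cells, and it could explain both observations.

My leading reading is therefore that Fas is also induced by IL-1, through residual signaling at the same receptor. I hold that with moderate confidence, since these data cannot exclude a redundant cytokine. She should postpone the antibody screen and run one titration experiment, reading both genes. It should cover recombinant IL-1β from about 1 pg/ml to 2 ng/ml, plus diluted supernatant, with anakinra ranging up to tens of micrograms per milliliter. The screen becomes worthwhile if supernatant still induces Fas under blockade that fully silences the matched recombinant dose.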